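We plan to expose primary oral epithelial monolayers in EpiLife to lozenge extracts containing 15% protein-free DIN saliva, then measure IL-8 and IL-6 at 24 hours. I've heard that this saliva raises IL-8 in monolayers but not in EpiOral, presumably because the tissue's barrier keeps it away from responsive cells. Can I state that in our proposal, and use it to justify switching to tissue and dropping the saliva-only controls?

No. You can state the contrast, but the barrier explanation is unproven. In your monolayer system, 5–20% protein-free saliva gives a graded IL-8 increase reaching about 15-fold, with viability intact, and the cause remains unresolved. EpiOral shows no consistent increase over apical buffer, even with neat saliva. A barrier might account for that, but so might receptors, or differences in media and controls.

You could write, "We will use EpiOral to avoid the large vehicle-induced IL-8 background found in primary oral epithelial monolayers."

The switch is sensible, but the controls must stay, because tissues respond in other ways. Both protein-free and complete saliva lower IL-6 in full-thickness ORL-300-FT, which matters for your second endpoint.

Begin with ORL-200 and protein-free saliva, a pairing with fewer vehicle effects. Apply blanks at 20–100% apically, beside buffer and air-exposed controls, and read both cytokines. Include a known inducer with and without saliva, to show that IL-8 can still respond. Settle the recipe, percentage and model from those results, and keep a matched blank in every lozenge run.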